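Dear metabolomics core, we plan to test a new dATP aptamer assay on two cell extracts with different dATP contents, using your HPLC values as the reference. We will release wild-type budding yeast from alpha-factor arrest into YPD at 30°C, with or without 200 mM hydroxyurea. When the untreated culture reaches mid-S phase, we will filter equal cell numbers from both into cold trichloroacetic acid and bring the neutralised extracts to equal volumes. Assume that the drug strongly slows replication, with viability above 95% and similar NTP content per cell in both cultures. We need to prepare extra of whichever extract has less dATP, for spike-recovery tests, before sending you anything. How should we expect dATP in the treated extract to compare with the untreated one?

Both cultures will leave alpha-factor arrest with the small dNTP pools of G1. Untreated cells should expand those pools as ribonucleotide reductase becomes more active on entry into S phase. Hydroxyurea quenches the radical that enzyme needs, so the straightforward expectation is less dATP in the treated extract.

Were sound HPLC measurements to show the opposite, I would look first to the balance between supply and use. Slow forks consume less dATP, while the replication checkpoint removes the reductase inhibitor Sml1 and induces reductase subunits. Together, these could in principle refill the pool despite the drug.

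I do not think that is likely under these conditions. The dose is 200 mM, the drug is present throughout, and harvest comes within the first S phase, leaving little time to adapt. The forks are slow because precursors are scarce, so restored supply should largely be spent on further synthesis. Compensation may well keep dATP from vanishing, but I would not expect it to lift the pool above that of untreated cells in mid-S phase.

The treated cells will have replicated less DNA at harvest, but that does not matter when the aim is simply two different extracts. High viability argues against leakage from dead cells, and similar NTP contents argue against a general metabolic collapse. They do not imply similar dATP, because ribonucleotide pools are much larger and barely register the diversion. Equal cell numbers and final volumes mean that a difference per cell should carry through to concentration, while rapid filtration into cold acid should limit turnover in both samples.

I would prepare extra of the hydroxyurea-treated extract, expecting its dATP to be clearly lower, perhaps by severalfold, but still present. My one precaution would be to pool that material before dividing it, so that the HPLC value applies to the very extract you spike. I am confident about the direction of the difference and much less certain of its size.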